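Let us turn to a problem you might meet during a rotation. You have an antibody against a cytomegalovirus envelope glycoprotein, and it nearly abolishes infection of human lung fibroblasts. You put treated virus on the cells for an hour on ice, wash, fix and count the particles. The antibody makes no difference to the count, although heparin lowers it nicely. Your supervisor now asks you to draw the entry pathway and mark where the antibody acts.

You cannot place that mark yet. This virus attaches in stages, and ice may show you mainly the first, tethering to heparan sulfate. Heparin confirms only that you can detect that stage. An inhibitor can look inert in the cold and still cost the virus half its retained particles at body temperature.

So insist on a warm arm. Preincubate virus with antibody or inactive control for two hours at 37°C. Put it on warm cells for 20 minutes, swap in medium with the same treatment, and fix 100 minutes afterward. Count every particle, inside and out. Label capsid and envelope differently, so that a capsid alone marks penetration.

Now form two ratios of treated to control, A for particles per cell and P for the fraction penetrated. Their product approximates relative capsid delivery. Low A points toward stable attachment, low P toward penetration, and you may need two marks.

We do not know how general this temperature difference is, or its cause. Run an early time course, because degraded particles also disappear from your count.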